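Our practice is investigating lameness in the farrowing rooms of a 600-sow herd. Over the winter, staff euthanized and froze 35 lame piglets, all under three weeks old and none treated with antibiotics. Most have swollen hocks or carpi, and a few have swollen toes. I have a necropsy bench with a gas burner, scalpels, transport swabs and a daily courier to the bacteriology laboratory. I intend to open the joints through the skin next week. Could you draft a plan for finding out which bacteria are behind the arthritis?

Plan to disinfect each site with 70% alcohol and then flame it. A quick flame alone can miss bacteria in hair and creases, and thawing gives them time to multiply. Expect mixed cultures from over half the joints if you only flame. Alcohol beforehand may roughly halve that, which still leaves enough contamination to require controls.

1. Thaw the piglets in the cold, and leave the body cavities closed until swabbing is finished.
2. Choose each piglet's two worst joints and, where possible, a normal-looking opposite joint. Sample this control first.
3. Clean off dirt and apply 70% alcohol to the skin.
4. Let it evaporate, and move the bottle and wipes away from the burner.
5. Flame the site for 2–4 seconds.
6. Cut in with a fresh sterile blade.
7. Rub the synovial membrane with a swab, avoiding the cut edges. Send it in Amies medium that day.
8. Open the joint fully and record the lesions.

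Starting with the first batch, divide mixed cultures by joints sampled, separately for affected joints, controls and each joint type. Toes and fetlocks will probably be worst. This check matters because evidence for the size of the benefit is limited. If mixed growth stays high, consider aspirating future cases under sedation or immediately after euthanasia.

Then compare each organism's frequency in affected and control joints. *Staphylococcus hyicus* can cause arthritis but also lives on skin, so similar frequencies tell you little. An organism found mainly in diseased joints is more convincing, especially a known pathogen in moderate or profuse pure growth. Normal-looking joints can be infected too, so use histology for doubtful cases.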